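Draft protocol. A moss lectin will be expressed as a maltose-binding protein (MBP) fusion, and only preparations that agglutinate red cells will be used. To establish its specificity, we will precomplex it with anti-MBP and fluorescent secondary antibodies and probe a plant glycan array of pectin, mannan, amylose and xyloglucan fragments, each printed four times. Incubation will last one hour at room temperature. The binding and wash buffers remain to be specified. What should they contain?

Comments. Misfolding is the familiar hazard with recombinant lectins, but your agglutination requirement already screens out inactive preparations. The buffers have a different problem to solve, which is that the purification handle has ligands of its own on the slide. Suppressing such binding takes more than saturating the handle with any convenient ligand. Tighter partners on the surface can still capture it, probably aided by their density and by the bundling of proteins during detection.

In this screen, MBP would make the amylose fragments look like targets of the moss lectin. Adding 10 mM maltose seems generous against a Kd near 1 µM, but can leave false hits on maltotriose and longer fragments. Maltotriose, with a Kd near 0.16 µM, clears them, so write the method around it.

1. Prepare PBS at pH 7.4 with 0.1% BSA and 10 mM maltotriose. Hold the fusion in it for 15 minutes before loading.
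2. Add 1 mM maltotriose, a working value that has not been titrated, to two washes containing 0.01% Tween-20 and a final detergent-free wash. Spin dry.
3. Confirm that the anti-MBP antibody recognises sugar-bound MBP, then run the tag alone at matched molarity, with and without competitor.
4. Report glycans that are positive in all four spots and negative with the blocked tag. List blank amylose spots as unresolved, since maltotriose could also mask real binding there.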